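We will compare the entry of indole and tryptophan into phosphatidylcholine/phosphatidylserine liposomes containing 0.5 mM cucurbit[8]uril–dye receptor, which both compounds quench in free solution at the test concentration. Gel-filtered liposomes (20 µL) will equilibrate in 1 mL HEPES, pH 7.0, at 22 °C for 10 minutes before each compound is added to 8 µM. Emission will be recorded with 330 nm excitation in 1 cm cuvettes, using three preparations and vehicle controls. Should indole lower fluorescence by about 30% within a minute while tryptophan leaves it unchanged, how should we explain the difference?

Both compounds quench the free receptor at this concentration, so a difference in liposomes will reflect access to it. Unchanged fluorescence with tryptophan will also show that little receptor is outside and that the vesicles are not leaking. Vehicle controls will account for dilution and drift.

Absorption of the excitation light by external indole cannot explain the drop. A 30% loss would need an absorbance of roughly 0.3 across the cuvette, whereas 8 µM indole gives only about 0.05 even at its peak near 270–280 nm, and essentially none at 330 nm. Tryptophan also has the same chromophore and would dim the signal similarly.

Indole is small, uncharged and lipophilic, so it passes readily through a bilayer. Tryptophan is a zwitterion at pH 7.0, and moving its charged groups into the hydrocarbon core is very unfavourable. We will therefore conclude that indole crosses the membrane within a minute and quenches the enclosed receptor, while tryptophan does not enter detectably over the recording period.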